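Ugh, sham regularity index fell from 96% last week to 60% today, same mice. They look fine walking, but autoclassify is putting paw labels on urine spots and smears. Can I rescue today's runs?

Yes, very likely. Regularity index depends on footfall order, so a few false prints can wreck it while the real steps remain in the recording.

- Back up the experiment, then correct one bad run by hand, removing labels from spots and fixing swapped paws. Real prints appear and lift with the foot, whereas urine stays lit after the mouse passes.
- If that run returns to the 90s, you have your cause. Review all of today's runs the same way, including injured animals, blind to group.
- For faint smears, try raising the intensity threshold slightly, if your version allows it after acquisition. This changes print area and can erase light hindpaw contacts, so apply it to every session you compare.
- Drop runs where paws merge with puddles, aiming to keep three per mouse. Treat area and intensity from wet paws cautiously even when step order is recoverable.

If the index stays low with correct labels, look for pauses or turns, then for undetected paws, and compare gain and threshold with last week's. Rerun any mice short of clean crossings tomorrow and note the date.

Next time, let mice urinate in a holding cage first and express the injured ones. Clean and dry the glass between animals, then take a fresh background image.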